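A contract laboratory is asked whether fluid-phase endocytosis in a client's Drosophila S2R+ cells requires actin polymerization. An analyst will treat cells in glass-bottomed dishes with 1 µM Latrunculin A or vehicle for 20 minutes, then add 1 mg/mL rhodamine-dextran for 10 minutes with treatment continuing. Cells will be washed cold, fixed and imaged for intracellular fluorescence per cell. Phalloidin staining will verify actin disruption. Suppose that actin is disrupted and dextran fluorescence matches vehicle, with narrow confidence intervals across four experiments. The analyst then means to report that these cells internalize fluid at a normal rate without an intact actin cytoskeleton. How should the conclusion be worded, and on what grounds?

The quantity measured is the dextran remaining with each cell after a ten-minute pulse and a wash. It equals the amount that entered, minus the amount returned to the medium, plus any background. A claim about internalization rate follows only if those last two terms are small or unaffected by treatment.

Failure of the drug is excluded by the phalloidin result, and recovery during the pulse is prevented by continued treatment. Some resistant filaments may survive, but the proposed claim concerns an intact cytoskeleton, which these cells lack. Poor precision is excluded by the narrow intervals across four experiments. Surface dextran should be minor, since it binds weakly, the cells are washed, and intracellular signal is scored. Latrunculin changes cell shape, but total fluorescence per cell is largely insensitive to this. Rhodamine is also little affected by endosomal pH.

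Return to the medium cannot be dismissed so readily. Early endocytic compartments can recycle fluid within a few minutes, so a ten-minute pulse is long enough for an appreciable share of the tracer to enter and leave again. Actin participates in endosomal sorting and recycling as well as in uptake. Latrunculin could therefore slow both entry and exit, leaving the retained amount close to normal. The cold wash arrests later traffic but cannot recover tracer already lost, and replication would simply reproduce the same balance. Nothing shows that this cancellation occurred, and a close match would require some coincidence, but one time point cannot exclude it. Substantial entry clearly continues, whereas its rate remains unmeasured.

The report should read: "Net dextran accumulation over ten minutes was indistinguishable from vehicle after verified actin disruption with 1 µM Latrunculin A. Fluid uptake therefore persists without an intact actin cytoskeleton, although entry and recycling rates were not measured separately." This wording is well supported. The phrase "at a normal rate" should be dropped, because slower recycling masking slower entry is a real, though unproven, risk.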